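When can a control be counted as zero?

A weakened Toxoplasma parasite stops growing in culture unless it is fed uracil, which invites the label "non-replicating". In mice with defective immunity it multiplies slowly anyway, without reverting, probably because their tissues supply just enough of the nutrient.

T7-family promoters in E. coli go on producing protein under saturating repressor, and leak more as polymerase increases. Possibly polymerase reaches newly replicated DNA first. The mechanisms differ, but both restraints are incomplete, to a degree that depends on the surroundings.

Exercise.

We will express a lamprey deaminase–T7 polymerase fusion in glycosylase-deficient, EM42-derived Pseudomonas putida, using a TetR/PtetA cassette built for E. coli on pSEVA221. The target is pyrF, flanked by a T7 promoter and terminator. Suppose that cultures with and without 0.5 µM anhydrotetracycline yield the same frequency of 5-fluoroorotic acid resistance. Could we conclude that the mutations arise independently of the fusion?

Solution. The argument counts uninduced cultures as fusion-free. But TetR, like the repressor above, may permit expression, and the plasmid, like the parasite, has left the setting where its restraint was established. A raised baseline would make mutations caused by the fusion look spontaneous.

Those examples suggest a partial leak. This cassette can go further, running virtually fully on in this lineage for unknown reasons, so equal frequencies are compatible with a very effective mutator. That finding rests on limited evidence, and other labs' Tet cassettes are inducible in P. putida, so check yours.

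Substitute GFP in the same cassette and backbone. Run cytometry in both hosts at zero, one and two hours, and calculate (induced − empty vector)/(uninduced − empty vector) from medians. Bright cells with a ratio near one indicate constitutive expression. Then measure the deaminase's contribution against a polymerase-only strain with the same repair defect, and assume that mutations accumulate from the moment the plasmid enters.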